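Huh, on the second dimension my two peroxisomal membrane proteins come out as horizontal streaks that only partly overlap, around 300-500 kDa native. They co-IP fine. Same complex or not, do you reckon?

My bet is that they share a complex, but that some of each protein sits in other assemblies. The co-IP supports association, while partly overlapping streaks say little either way. Complexes falling apart during the run, or carrying variable amounts of lipid and detergent, can look the same.

I'd work through it in this order.

1. Do an antibody shift, the quickest direct test. Incubate about 50 µg of extract with 1-2 µg of your IP antibody for an hour on ice, run the native gel and blot for the partner, with an unrelated IgG as control. A complete shift means essentially all the partner is associated. A partial shift suggests separate pools, provided the target itself shifted fully.
2. Match the extraction to your co-IP, then compare digitonin at 2, 4 and 8 g per g protein with DDM at 1-2 g per g. Streaks that sharpen into aligned spots point to a solubilisation problem. Signals that move apart and downwards with more detergent suggest you're breaking the complex.
3. Check for dissociation in the gel by using a tenth of the usual cathode Coomassie, or by crosslinking the membranes with 0.5-1 mM DSP first. Reduce the strip before the second dimension to release the partners. Better overlap suggests one fragile complex.

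If it stays ambiguous, deplete one protein and see whether the other drops in native size, or elute the IP natively and run that on the gel.

Make sure the co-IP also survives a 100,000 × g clearing spin and leaves behind an unrelated peroxisomal membrane protein, since two proteins in the same membrane fragment will come down together without interacting.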